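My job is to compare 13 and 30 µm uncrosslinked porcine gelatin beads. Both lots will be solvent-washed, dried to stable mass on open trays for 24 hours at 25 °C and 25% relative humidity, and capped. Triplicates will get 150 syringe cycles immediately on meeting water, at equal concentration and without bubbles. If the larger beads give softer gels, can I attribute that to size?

Powders going straight into a timed mix make me think about their history. If preparation leaves one reluctant to wet, it can look weak merely by starting late. High vacuum does this to gelatin microbeads, even unheated, probably because they are sheared before they can bond. Such beads need an hour in water first.

To confound my comparison, though, drying would have to handicap a lot. Both of mine will dry at atmospheric pressure, for the time and at the temperature and humidity that suit immediate mixing. I'll mix straight away as planned, and read a consistently lower modulus as an effect of size.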